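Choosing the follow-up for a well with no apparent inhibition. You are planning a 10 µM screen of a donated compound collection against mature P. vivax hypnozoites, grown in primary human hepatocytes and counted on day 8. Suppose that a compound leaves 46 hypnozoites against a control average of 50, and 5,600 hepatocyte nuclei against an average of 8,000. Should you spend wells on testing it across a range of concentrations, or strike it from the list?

Test the range. This well has lost 30% of its host nuclei, and a loss of about 20% or more leaves a compound unresolved regardless of its parasite count. Hypnozoite numbers often rebound at doses that damage hepatocytes, so a count of 46 could conceal activity at lower concentrations.

Run twelve threefold doses down from 50 µM in duplicate, counting nuclei alongside parasites. Few compounds may be recovered this way. Keep this one if it shows reproducible inhibition, even partial, at doses with no nuclei loss, and otherwise drop it.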